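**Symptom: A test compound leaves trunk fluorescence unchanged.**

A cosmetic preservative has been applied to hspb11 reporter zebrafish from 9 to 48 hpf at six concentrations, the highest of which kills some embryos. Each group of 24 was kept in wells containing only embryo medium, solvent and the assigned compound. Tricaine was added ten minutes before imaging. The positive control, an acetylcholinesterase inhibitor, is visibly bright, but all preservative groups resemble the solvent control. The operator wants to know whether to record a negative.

**Explanation:** This reporter appears to brighten when muscle is overactive. False negatives therefore arise when embryos are anesthetized during exposure, because the stimulus can no longer drive that activity. In this run, tricaine went in only for imaging, after the reporter had had its chance to accumulate. The bright positive control also shows that induction was possible. Analyze the plate normally, with no need to repeat it under different anesthetic conditions.

**Procedure:**

1. Count the deaths at each concentration, and leave dead embryos out of the fluorescence analysis.
2. Confirm that the images share the same acquisition settings and show embryos in a consistent orientation.
3. Measure an equivalent trunk region in each survivor. One outline can cover both muscle and notochord.
4. Divide each group's mean fluorescence by the solvent control mean. Do this for the positive control too.
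5. Apply a cutoff that lies beyond the scatter of the controls, such as 1.5-fold, and verify that the positive control clears it.
6. Inspect every concentration, since a response can peak in the middle of a series and decline toward lethal doses. If any group crosses the cutoff, fit a curve that permits a bell shape, and compare the crossing concentration with the lethal range.
7. If none crosses it, record that the preservative did not induce the reporter over the concentrations and exposure period tested.

**Scope of the result:** Such a negative is valid for hspb11 reporter induction. It does not rule out motor toxicity, because a substance can impair movement without overexciting muscle. If that wider question matters, score movement directly and examine muscle structure by birefringence under polarized light.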